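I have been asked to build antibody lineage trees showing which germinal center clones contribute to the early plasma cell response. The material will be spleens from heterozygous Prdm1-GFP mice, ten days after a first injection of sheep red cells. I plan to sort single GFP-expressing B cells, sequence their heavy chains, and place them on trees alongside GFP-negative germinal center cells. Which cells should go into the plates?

Most people would start with GFP-positive cells inside the GL7-positive gate. That misses bright cells with little or no GL7 that are as mutated as germinal center cells, so my trees could lack branches. Ignoring GL7 altogether would let in mostly unmutated dim cells.

A workable answer is to plot GL7 against GFP within B220-positive, IgD-low, CD95-positive cells. I will discard GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, both largely unmutated this early. My plates will receive the GL7-positive GFP-expressing cells plus the bright cells with low or absent GL7.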